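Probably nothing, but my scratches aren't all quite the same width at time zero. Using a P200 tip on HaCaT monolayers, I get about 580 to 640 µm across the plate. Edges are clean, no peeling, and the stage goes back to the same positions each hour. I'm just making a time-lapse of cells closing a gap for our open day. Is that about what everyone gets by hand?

Yes, that's normal, and good for a hand scratch. A range of 580 to 640 µm is only about 5% either side of the middle, which nobody will notice in a movie.

Pick a field with both edges comfortably in view and keep the cells warm, humidified and in CO2 or HEPES-buffered medium. Leave them in their usual serum and allow 24 to 48 hours for closure.

If you can, take a frame every 10 to 15 minutes, since hourly frames look jumpy. A day at ten-minute intervals makes a nice ten-second loop at 15 frames per second.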